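Dear colleague,

Repetition tests only what you allow to change. Whatever stays fixed contributes nothing to your error bars, however much it affects your answer.

People measuring fusion between membrane vesicles can get consistently strong fluorescence, then much weaker signals on exchanging which population carries the probes. Dye transfer without fusion may contribute. Ordinary replicates all keep the same labelling, and miss the discrepancy.

Similarly, researchers matching artificial network layers to auditory brain regions find the same best layer in new listeners, but a different one with another metric, because the metrics weight features differently. Often only the broad ordering of regions survives.

Now to your project.

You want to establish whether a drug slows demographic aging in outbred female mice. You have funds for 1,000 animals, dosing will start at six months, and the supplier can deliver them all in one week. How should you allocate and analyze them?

One delivery would fix your cohort as those experiments fix labelling or metric, making either verdict look too secure. Your hazard ratio may resemble the durable ordering, and your Gompertz parameters the fragile layer assignment. You, however, must vary the animals.

Even a highly significant division between slope and baseline can fail to recur. Run two independently bred, separately started cohorts, with 250 per arm in each. Lead with Cox hazard ratios, then fit each cohort from treatment onset. Claim slowed aging only if both slopes flatten by similar amounts.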